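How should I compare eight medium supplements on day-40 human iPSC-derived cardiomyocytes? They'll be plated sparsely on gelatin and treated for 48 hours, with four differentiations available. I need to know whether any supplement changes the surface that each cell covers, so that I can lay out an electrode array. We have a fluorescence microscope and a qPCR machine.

Best answer: Imaging is the obvious choice, and it's fair to ask whether it would be standing in for something else. A proxy loses real positives when it depends on steps that the activity needn't include. That happens when these cells are screened for hypertrophic signaling: NPPA or NPPB mRNA can rise severalfold with no detectable change in morphology or proBNP staining.

But you want the footprint itself, so no further biological step separates your question from your measurement. A supplement that induces those genes and leaves area alone is a true negative for you.

Go ahead and image. Stain the cell outlines, segment individual cells, and compare their mean area with vehicle, using each differentiation as one replicate. Lay out the array from those areas.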